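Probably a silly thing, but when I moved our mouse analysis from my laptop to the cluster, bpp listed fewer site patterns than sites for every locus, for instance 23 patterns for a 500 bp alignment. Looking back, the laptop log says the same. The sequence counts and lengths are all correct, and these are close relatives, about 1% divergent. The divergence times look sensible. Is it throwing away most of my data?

No, bpp is using all of those sites. A site pattern is one distinct kind of alignment column. Identical columns have the same likelihood on a given gene tree, so bpp calculates it once and weights it by the number of times the column occurs. The result is exactly what you would get by working through all 500 sites individually, only much faster.

A count like 23 is reasonable for close relatives:

- At about 1% divergence, two sequences differ at roughly five sites in 500. Even with several mice in the alignment, the great majority of columns are invariant, and these collapse into just a few patterns.
- Variable sites also share patterns when they split the samples in the same way. Under JC69, the default model, compression goes further because it treats all four bases as interchangeable.
- Gaps and ambiguity codes create extra patterns, so counts will vary among loci of the same length.

The invariant sites still contribute through their weights. They tell the model how rare substitutions are, which is essential for estimating divergence times and population sizes, so keep supplying full alignments. Cutting them down to SNPs would badly inflate both estimates.

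The setting that does remove sites is cleandata = 1, which drops columns containing gaps or ambiguity codes. That is separate from pattern compression, and you would normally leave it at 0, particularly if heterozygotes are coded as ambiguities.

Your sequence counts and lengths are correct and both machines report the same thing, so there is nothing to fix or rerun.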